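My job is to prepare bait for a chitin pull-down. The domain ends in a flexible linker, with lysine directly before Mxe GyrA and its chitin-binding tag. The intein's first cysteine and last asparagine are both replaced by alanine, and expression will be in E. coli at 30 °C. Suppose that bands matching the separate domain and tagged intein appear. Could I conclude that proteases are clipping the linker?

This resembles a junction built for easy release, and those can give way ahead of time. With active GyrA, Lys, Arg or Gln can cost 40–50% before harvest. For a thioester I'd start with Gly, which tends to stay intact yet releases well with 200 mM MESNA, and I'd test it because reports conflict.

That early loss, though, requires the intein's first cysteine to turn the junction into a thioester that water can attack. Alanine can't do that, so my lysine sits in an ordinary peptide bond. Proteolysis would be the sensible reading. I'll keep the lysine and purify as usual, cold and with protease inhibitors.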